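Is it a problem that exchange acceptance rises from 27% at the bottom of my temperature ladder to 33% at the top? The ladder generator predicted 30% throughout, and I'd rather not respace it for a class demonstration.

No, that's a healthy ladder, and there's no need to respace it. Acceptance of roughly 20% to 40% works well, and you are within three points of the prediction throughout. Generators use an approximate model of the system's energy, so a gentle rise with temperature is normal.

For the demonstration, plot one replica's temperature against time. Seeing it travel from bottom to top and back shows students the mixing better than acceptance rates do.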